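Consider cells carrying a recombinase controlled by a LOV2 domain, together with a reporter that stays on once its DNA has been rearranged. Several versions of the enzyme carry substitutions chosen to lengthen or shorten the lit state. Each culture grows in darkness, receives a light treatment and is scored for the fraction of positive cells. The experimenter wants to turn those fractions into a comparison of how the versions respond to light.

With dark rate r, growth time T and measured ceiling C, background reaches D = C(1 − exp(−rT)). Light converts a fraction I of the remainder, giving L = D + (C − D)I. Hence I = (L − D)/(C − D).

Borrowing the parent's D assumes that r is unchanged, yet recovery mutations often raise it. Measure D for every version at matched times, and discard leaky or unresponsive ones. Then estimate deactivation by varying dark gaps, since it may shift far less than in isolated LOV2. Evidence is limited and mixed across labs, so verify both effects yourself.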